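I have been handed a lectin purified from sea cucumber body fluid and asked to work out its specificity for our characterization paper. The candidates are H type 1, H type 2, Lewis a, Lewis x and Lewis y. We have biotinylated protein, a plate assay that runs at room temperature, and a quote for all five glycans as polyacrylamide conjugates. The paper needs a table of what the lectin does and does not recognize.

The "does not" column means this order is incomplete. A glycan can bind on one carrier and look negative on another, since spacer, core sugars, density and adsorption differ. Antibody staining would show that the sugar is there, but not that my lectin can reach it.

I will order all five on human serum albumin too, plus both glycan-free carriers, and record structures, spacers and loadings. I will coat both sets side by side at about 10 µg/ml, verify coating, and titrate the lectin at room temperature and 4°C. Each signal gets its own carrier blank subtracted, and glycans get compared only within a carrier.

Phenotyped secretor and nonsecretor saliva will check the pattern on natural glycans. To confirm hits, I will preincubate with soluble conjugate, starting near 400 µg/ml, alongside a non-binding conjugate.

Reproducible, specific binding on either carrier enters the table with its carrier and temperature. "No detectable binding" requires failure on both carriers at both temperatures with working controls. If saliva contradicts a negative, I will mark it unresolved.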